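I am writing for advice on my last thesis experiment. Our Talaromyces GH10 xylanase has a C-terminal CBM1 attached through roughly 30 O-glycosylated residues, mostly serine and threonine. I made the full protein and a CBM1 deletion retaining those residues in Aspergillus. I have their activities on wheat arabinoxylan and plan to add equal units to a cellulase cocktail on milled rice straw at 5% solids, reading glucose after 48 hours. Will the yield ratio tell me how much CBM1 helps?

It will not do so reliably, chiefly because of those 30 residues. A glycosylated linker with nothing on its end can drag performance on straw below that of the catalytic core, so your comparison could magnify CBM1's contribution by a factor of several. Nonspecific sticking is one unproven explanation. The evidence is narrow and laboratories disagree, so this plan checks whether it happens with your xylanase.

First, make a core-only protein in the same Aspergillus strain, and keep both existing proteins. Align your enzyme with a GH10 structure, identify the last helix, and terminate a few residues afterward, before the serines and threonines begin. Do not rely on an annotation boundary alone, because clipping that helix may reduce thermostability.

Second, determine the three melting temperatures. Set the incubation far below the lowest, and add residues back if the core cannot survive 48 hours.

Third, express activities per mole on both arabinoxylan and straw. Your deletion could be the best of the three on arabinoxylan and still the worst on straw. Replace equal units with molar dosing.

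Fourth, replace the single loading with a replicated series covering a hundredfold range or more, weighted toward small doses. Keep the cocktail, 5% solids and 48 hours unchanged. Interpolate the dose D needed for each of several shared glucose yields, and estimate uncertainty, especially where the curves level off.

Finally, calculate these two quantities:

Net benefit of CBM1 with linker = D(core)/D(full)

Leftover linker effect = D(deletion)/D(core)

Multiplied together, they give the apparent benefit from deleting CBM1 alone. A linker effect close to one means that either control tells the same story. If it is convincingly greater, build the chapter around the net benefit and give both values. Explain that a free-ended linker may not behave as it does in the intact enzyme, and that the benefit could shrink at higher solids.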